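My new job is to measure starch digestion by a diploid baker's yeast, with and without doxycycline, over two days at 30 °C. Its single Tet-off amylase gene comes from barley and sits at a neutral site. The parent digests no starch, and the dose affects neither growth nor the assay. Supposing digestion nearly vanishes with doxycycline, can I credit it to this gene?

My baseline is an engineered strain, which gives me pause. If preparing a control has already done part of the treatment's work, the difference comes out too small. Refeeding Chlamydia-infected cells, for instance, partly suppresses the histone marks that an added compound is meant to reduce. Likewise, replacing a gene's own promoter can leave a partial mutant despite normal transcript and growth, which calls for wild type and a native-promoter add-back.

But that requires some native function to have been lost. This yeast never had the barley gene, so no allele or regulation was taken away. I'll compare cultures with and without doxycycline as planned, and attribute the lost digestion to the amylase.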